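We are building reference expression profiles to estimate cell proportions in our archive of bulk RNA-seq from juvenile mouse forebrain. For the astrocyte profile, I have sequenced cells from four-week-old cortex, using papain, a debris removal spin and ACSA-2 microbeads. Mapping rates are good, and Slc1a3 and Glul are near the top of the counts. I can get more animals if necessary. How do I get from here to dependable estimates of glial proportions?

Remake the astrocyte reference, taking out O4-positive cells before ACSA-2 labelling. Block Fc receptors, incubate with anti-O4 beads for 15 minutes in the refrigerator, wash, and load a rinsed MS column on its magnet. Pool the flow-through with three 500 µL washes and perform your usual selection on that pool. Myelin removal beads may not substitute, because they can miss cells with little myelin.

Your existing reference could represent about 60% astrocytes and a third oligodendroglia. High Slc1a3 and Glul counts identify only the majority population. Given such a profile, the model can assign oligodendroglial RNA to astrocytes, distorting both estimates throughout your archive.

Aim for about 85% astrocytes after depletion. That target is not well replicated, so begin with one suspension sorted with and without the extra step, recording yield and staining for ACSA-2, O4 and viability. Adjust the bead dose or repeat the depletion if O4-positive cells remain far above 5–10%. Finally, keep myelin and microglial genes out of the astrocyte marker set, since some oligodendroglia persist and these beads leave microglia untouched.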